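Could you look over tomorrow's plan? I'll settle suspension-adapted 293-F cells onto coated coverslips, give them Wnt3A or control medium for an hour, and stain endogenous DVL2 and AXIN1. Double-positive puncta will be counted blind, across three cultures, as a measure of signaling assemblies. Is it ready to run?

Your count assumes that only signaling brings these proteins together. In a line descended from virally transformed cells, an inherited viral protein may also cluster them, with no help from overexpression.

Your cells come from HEK293, where adenoviral E1B-55k can sweep DVL2, AXIN1, APC and tankyrase into a perinuclear aggregate, generally one of 1–4 µm. I suspect 293-F does likewise, so you could be crediting WNT signaling with structures it never made. Observations are mixed between labs, so look at your own stock first.

Add an E1B-55k stain, using a direct conjugate if antibody hosts clash, and set its threshold on cells lacking the protein. Make a filled three-dimensional mask and tally overlapping puncta separately, because nearness to the nucleus won't identify them. Before interpreting a Wnt3A effect, confirm it after knockdown with two independent siRNAs and in a WNT-responsive line without E1B-55k.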